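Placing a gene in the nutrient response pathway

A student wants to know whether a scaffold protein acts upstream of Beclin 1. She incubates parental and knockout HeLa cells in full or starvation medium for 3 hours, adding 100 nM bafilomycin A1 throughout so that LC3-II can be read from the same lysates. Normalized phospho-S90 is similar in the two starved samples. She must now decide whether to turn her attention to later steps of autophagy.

The gene cannot be placed from these samples, because every dish received a second stimulus. Besides blocking lysosomes, this bafilomycin treatment can induce S90 phosphorylation in fully fed cells. A knockout that has lost its starvation response might still produce a strong band in response to the drug.

She should repeat the experiment with drug-free fed and starved dishes of both genotypes. For each lane, she calculates P, the phospho-S90 signal divided by total Beclin 1. For each genotype, she then calculates R = P(starved)/P(fed), using only the drug-free lanes. A reproducibly smaller R in the knockout, with a comparable fed baseline, supports a role upstream of S90. Similar values give her grounds to look elsewhere.

The treated dishes remain useful for LC3-II flux and for measuring the drug's own effect, P(fed with drug)/P(fed). That effect deserves measuring in each genotype, since its size is poorly established. It appears to involve reactive oxygen species, because N-acetylcysteine prevents it, but whether it uses the same kinases as starvation is unknown.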